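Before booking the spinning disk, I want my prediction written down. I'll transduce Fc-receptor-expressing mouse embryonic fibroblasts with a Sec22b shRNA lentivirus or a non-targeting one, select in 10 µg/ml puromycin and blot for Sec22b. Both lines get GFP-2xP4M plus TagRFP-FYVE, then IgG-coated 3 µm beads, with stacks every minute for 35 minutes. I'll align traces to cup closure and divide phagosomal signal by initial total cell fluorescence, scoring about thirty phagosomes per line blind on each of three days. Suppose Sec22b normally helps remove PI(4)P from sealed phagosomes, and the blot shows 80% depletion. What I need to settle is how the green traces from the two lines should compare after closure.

GFP-2xP4M reports PI(4)P, so if Sec22b helps remove that lipid, the depleted line should keep more green signal on its sealed phagosomes. An 80% knockdown ought to be enough to reveal this, although the remaining protein may soften the effect.

Could the hairpin or the red probe produce such a difference on its own? TagRFP-FYVE binds PI(3)P and can slow maturation when heavily expressed, but both lines receive it, so it would need to act very differently in one of them to create or erase a gap. Nothing here suggests that. The hairpin does differ between lines, but an unintended target would have to be silenced strongly and also control phagosomal PI(4)P within this half hour. To overturn my prediction, it would further have to oppose and outweigh the loss of Sec22b. That is a remote possibility beside a confirmed depletion of a protein I am assuming acts on this very step. Rescue belongs to a later claim of specificity and does not alter what I expect to see.

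My prediction stands. Both lines should show PI(4)P around closure, followed by a fall. The knockdown trace should fall more slowly or less completely and then run above the non-targeting trace, including during any later return of PI(4)P as phagosomes mature. I cannot predict the size of the gap, but I expect the same direction across the three daily means.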